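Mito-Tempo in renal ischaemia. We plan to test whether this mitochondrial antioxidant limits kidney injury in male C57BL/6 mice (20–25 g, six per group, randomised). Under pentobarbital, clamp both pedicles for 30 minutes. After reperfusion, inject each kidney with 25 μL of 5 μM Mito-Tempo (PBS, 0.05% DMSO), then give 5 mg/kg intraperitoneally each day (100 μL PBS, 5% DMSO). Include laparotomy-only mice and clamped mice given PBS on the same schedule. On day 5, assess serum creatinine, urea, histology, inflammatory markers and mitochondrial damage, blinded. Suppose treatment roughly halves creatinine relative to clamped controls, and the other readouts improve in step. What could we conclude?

Let's write down roughly what each mouse receives. The kidney injection contains 125 pmol of Mito-Tempo, giving about 1 μM across a 150 μL kidney before mitochondria concentrate it. The daily dose is about 0.11 mg, or 0.2 μmol. Could that be too little or too late? We may miss the oxidant burst in the first minutes of reperfusion, but mitochondrial injury continues for days, and the nitroxide is recycled. Underdosing would in any case shrink a benefit and could not create one.

Next we notice that treated mice get DMSO while controls get only PBS. The renal injection carries a negligible 0.01 μL or so. The daily injection carries 5 μL, about 70 μmol or 0.25 g/kg. That is some 300 times the drug in moles, and DMSO can scavenge radicals and dampen inflammation, so we need to size it up.

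Spread through about 14 mL of body water, each dose gives 5 mM, or under 0.04%. It would trap hydroxyl radicals at roughly 3 × 10⁷ per second, against something like 10⁹ per second for the cell's own constituents, intercepting only a few percent. Substantial tissue protection by DMSO is generally associated with grams per kilogram, around ten times our dose. We can allow a small contribution, but halving creatinine is a lot to ask of it.

Finally, injecting 25 μL into a kidney can injure it. Both clamped groups receive that injection, so it cannot explain their difference, although the comparison with laparotomy alone includes both needle and clamp damage.

We can conclude that the regimen lessens day-5 kidney dysfunction and injury in these male mice, most likely through Mito-Tempo. Matching the DMSO in the controls is a cheap way to tighten that attribution, and we would expect the benefit to persist. The findings fit mitochondrial antioxidant action, though healthier mitochondria alone do not prove that mechanism.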